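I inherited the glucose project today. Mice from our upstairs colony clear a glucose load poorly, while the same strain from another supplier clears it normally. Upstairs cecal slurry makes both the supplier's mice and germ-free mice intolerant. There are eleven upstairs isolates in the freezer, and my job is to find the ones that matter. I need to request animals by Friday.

My first thought is to reuse those recipients, but slurry brought its own supporting species. A lone isolate might need helpers that both hosts lack, and I would discard a real cause.

Those helpers live upstairs, so I'll request upstairs mice. I need an antibiotic that normalizes their glucose tolerance, spares some residents, and leaves the trait suppressed throughout the assay. After stopping it, I'll gavage one isolate per group. Untreated and antibiotic-only upstairs mice will get saline, and I'll judge each isolate by how much of the gap between them it restores.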